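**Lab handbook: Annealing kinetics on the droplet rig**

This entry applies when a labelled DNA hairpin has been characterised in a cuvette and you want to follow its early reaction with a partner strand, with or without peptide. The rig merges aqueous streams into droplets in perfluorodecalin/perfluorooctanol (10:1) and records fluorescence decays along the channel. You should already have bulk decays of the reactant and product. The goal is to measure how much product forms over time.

1. **Replace any low-salt buffer with one containing 150 mM NaCl.** Include 25 mM Tris, pH 7.5, and 0.2 mM MgCl2, and begin at 1 µM hairpin without aqueous detergent. This step matters most. Low salt can alter the decay in droplets while leaving the cuvette decay untouched, and higher salt restores agreement.

2. **Fill every aqueous line with this buffer.** A salt-free stream would lower the concentration on mixing.

3. **Measure reactant and product in both formats, with and without peptide.** Bulk controls alone cannot expose interface effects. Dilute DNA and peptide before they meet, or they may aggregate.

4. **Compare the fitted components individually.** An average can hide changes. Allow around 0.03 for amplitude fractions, 10–20% for hairpin lifetimes and 3% for the duplex lifetime. Look for a reduced chi-squared below 1.1 in a shared fit.

5. **Titrate salt upward in both formats if they disagree.** Our starting value derives from just one hairpin, dye pair and oil formulation. If titration fails or low salt is essential, revalidate with a better-passivating surfactant. Recheck peptide binding, which salt can weaken.

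6. **Read equilibrated samples at several positions.** Their decays must not change, since drift would masquerade as kinetics.

7. **Fit the reaction decays.** Droplet age equals distance over measured speed. Convolve F = (1−α)F_start + αF_product with the instrument response. Hold the validated references fixed, each scaled to an amplitude sum of one, so that α represents product fraction. The model requires starting conformers that interconvert much faster than they react.

8. **Inspect the residuals.** Temporary structure suggests an intermediate of fraction β. Refit with F = (1−α−β)F_start + β exp(−t/τ) + αF_product, linking τ across curves. Compare with longer stopped-flow traces, as a bright intermediate may be counted as product.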